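**Wheat deletion line 1AL6 retains markers from the distal 1AL3 bin**

When binning presence/absence markers with deletion lines, it is natural to call a marker proximal to a line's breakpoint if it amplifies in that line. Bread wheat line 1AL6 (4511-18) has a nominal breakpoint at fraction length 0.56, so it should lack everything missing from 1AL3, which breaks at 0.61. Instead, it retains some SSR and ISBP markers from the distal 1AL3 bin (0.61–1.00). A band in 1AL6 therefore does not prove a proximal position.

The line keeps markers from both proximal bins and lacks only part of the distal bin. Its losses nest inside those of 1AL3, the reverse of the cytological order.

Part of the lost segment may have moved to another chromosome, where PCR would still detect it. That explanation isn't proven, and the stock may simply carry a smaller deletion than 1AL3, through a mismeasured breakpoint or mislabelled seed. Whether other seed lots or deletion lines for other arms behave this way isn't established, so don't assume they are safe. The usual scoring rule remains appropriate for lines whose losses nest in breakpoint order.

1. Check your own stocks by running about 10 1AL-specific markers with known linkage positions, most spread across the distal bin, on 1AL1, 1AL3 and 1AL6. Include euploid wheat, a line lacking 1AL and a DNA quality control. A marker absent from 1AL3 but present in 1AL6 shows that the nominal order fails in your stocks, though not which line is at fault.

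2. Assign bins with 1AL1 (0.17) and 1AL3 (0.61), treating 1AL6 as supplementary. This works, but expect to place only about a third of new SSR and ISBP markers. For a 1AL-specific marker, presence in both lines indicates the centromere to 0.17, presence in 1AL3 alone indicates 0.17–0.61, and absence from both indicates 0.61–1.00.

3. Compare the assignments with linkage positions or syntenic gene order. Expect broad agreement with Brachypodium-based order, with some overlap between bins and one stretch that looks distal by synteny but falls in 0.17–0.61.

4. Don't assume that the markers missing from 1AL6 form a contiguous sub-bin. The few with syntenic positions are widely scattered, although that order is only inferred for wheat.

5. If you have only 1AL6, start by reading absence as provisionally distal. Record a marker that amplifies as "1AL, bin unresolved", and keep it as a candidate for a distal target until 1AL3 or linkage mapping places it.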